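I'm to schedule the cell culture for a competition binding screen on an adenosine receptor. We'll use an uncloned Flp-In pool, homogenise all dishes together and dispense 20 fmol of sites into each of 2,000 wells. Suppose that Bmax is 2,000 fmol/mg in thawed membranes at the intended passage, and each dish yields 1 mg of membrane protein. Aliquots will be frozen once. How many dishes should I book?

The obvious worry is losing sites on freezing, but the Bmax already refers to thawed material.

I also notice that I'm using one average for cells that were selected only for resistance. Averages conceal unequal contributions, and even with one integration site, a receptor pool can contain both blank cells and very high expressers. If I were predicting how many cells respond, assuming uniformity could badly inflate my answer.

For that to matter, though, the outcome must depend on which cell holds the receptors. Mine will all be homogenised together. Half the cells carrying twice the mean would give exactly the same number of sites per well, and any empty cells are already counted in Bmax.

The usual arithmetic therefore holds. I need 40,000 fmol, which is 20 mg of membrane protein, or 20 dishes. I'll book 24 to cover dispensing losses.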